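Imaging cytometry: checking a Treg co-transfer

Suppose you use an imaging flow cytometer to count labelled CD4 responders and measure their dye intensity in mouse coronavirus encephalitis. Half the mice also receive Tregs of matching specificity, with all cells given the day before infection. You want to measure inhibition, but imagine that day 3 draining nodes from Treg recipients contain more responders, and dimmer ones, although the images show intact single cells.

Expect this pattern on any instrument. These Tregs increase node counts and dye dilution on day 3 while reducing responder numbers elsewhere, probably by holding divided cells in the node. Reimaging that sample cannot reveal the deficit in other organs.

To fix the design, collect node, spleen and brain from both groups on days 3, 4 and 5. Exclude transferred Tregs, scale responder counts to whole organs, and compare node and spleen dye profiles. Score reduced spleen and brain totals, with less node division after day 3, as suppression.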